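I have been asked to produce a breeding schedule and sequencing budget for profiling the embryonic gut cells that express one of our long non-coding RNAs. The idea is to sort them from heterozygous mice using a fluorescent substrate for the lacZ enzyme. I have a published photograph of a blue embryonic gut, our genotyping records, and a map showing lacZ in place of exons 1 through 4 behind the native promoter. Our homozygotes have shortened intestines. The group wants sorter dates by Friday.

Every number in this budget depends on our allele making the enzyme in the right cells, and nothing in my folder establishes that. The short intestines do not validate the reporter. At Hotair, replacing nearly the whole gene produces the phenotype but no faithful stain, even with the promoter there, while starting in exon 2 gives the true pattern. Our design also loses the first intron. Still, that is one locus, the cause is untested, and plenty of exon 1 reporters work. I will call ours unvalidated until I know more.

First, I will confirm our breakpoints and find out exactly which allele produced the photograph, since one paper can include several. If it was ours and agreed with the RNA, I can plan around it. If it was an exon 2 allele, it cannot vouch for our mice. If our design is on record as failing, I should expect almost nothing to sort.

Next comes a pilot. I will stain about five heterozygotes near embryonic day 12.5 for up to 24 hours, with the guts exposed, alongside wild-type littermates and a proven lacZ line. My score sheet needs a box for no specific staining. I will also run in situ hybridization on wild types of that stage.

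If stain and RNA agree, I can measure cell yield in a small sort and calculate the litters. If the control works but both stain and RNA are absent, I will try other ages. If the control is blue and the RNA is present but our heterozygotes are blank, I will suspect the allele. Sorting would then require a new reporter starting in exon 2, with its own start codon and Kozak consensus, and our deletion would stay for phenotyping.

On Friday I will submit the pilot schedule and a conditional budget. Sorter bookings can wait for the result.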